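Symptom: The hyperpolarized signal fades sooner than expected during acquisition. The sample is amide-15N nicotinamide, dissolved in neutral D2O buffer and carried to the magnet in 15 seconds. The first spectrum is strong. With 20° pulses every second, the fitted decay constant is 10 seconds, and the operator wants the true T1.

Keep the solvent and correct for pulsing: 1/T1 = 1/T1obs + ln(cos α)/TR. Here, T1 is about 26 s.

Severe neutral-transfer loss affects the ring nitrogen, whose lifetime improves far above its pKa. That label needs ordinary water at pH 12–13, without protective additives or a transfer magnet. D2O fails to rescue it and can lower its T1 and polarization in base. Your label is on the amide, which survives in neutral D2O.

Findings differ among laboratories, so verify the corrected value using smaller pulses.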